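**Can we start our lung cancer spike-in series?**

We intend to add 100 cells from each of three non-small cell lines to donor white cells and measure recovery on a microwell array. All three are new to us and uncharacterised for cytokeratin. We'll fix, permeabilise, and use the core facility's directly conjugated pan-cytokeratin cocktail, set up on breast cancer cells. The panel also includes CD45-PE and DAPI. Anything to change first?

**Best answer**

The usual concern is mistaking leukocytes for tumour cells, but CD45 is there to exclude them.

What I'd question is letting a test tuned on one target give a yes-or-no verdict on others. Anything that falls short of its threshold looks the same as nothing at all. A weakened bacterial CRISPR defence can likewise look dead in a phage plaque test while still rejecting plasmids, probably because repeated rounds of infection overwhelm partial protection.

Your threshold is visible fluorescence, and any of those lines could be a weak responder. If one has little cytokeratin, you could miss roughly 90% of its cells and blame the array for losing them.

A cocktail can recognise nearly every isoform and still be too faint when the protein is scarce, so switch to indirect staining. Give unlabelled IgG1 clones CK3-6H5, AE1 and AE3 30 minutes at 5 µg/mL. After three washes, give Alexa Fluor 488 anti-mouse IgG1 20 minutes at 10 µg/mL. Your CD45 antibody must be another subclass, such as IgG2a clone 5B1, to keep leukocytes out of the green channel. Set thresholds using your dimmest line, unspiked cells and a control without cytokeratin primaries.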